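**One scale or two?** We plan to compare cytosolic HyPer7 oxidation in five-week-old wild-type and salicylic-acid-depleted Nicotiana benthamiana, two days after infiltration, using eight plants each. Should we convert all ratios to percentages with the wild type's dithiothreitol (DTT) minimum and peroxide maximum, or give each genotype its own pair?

**Best answer.** Separate endpoints let the difference you are studying act on your reference. Whenever that happens, a change in the reference passes for a change in the sample. In a yeast DNA repair assay, colony counts are divided by those from a control plasmid, but one mutant takes that control poorly, probably because of its telomere repeats, so repair can look better than it is.

Your vulnerable reference is the minimum. If it rises in the depleted plants, they will look less oxidised than they are.

Take the first option. DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably because reductive stress provokes peroxide production. Compare 10 mM DTT with mock infiltration at three minutes in both genotypes, and reject it wherever the ratio fails to fall. Confirm that their saturated peroxide maxima are similar, then use the wild-type endpoints throughout and label the scale as wild-type-referenced. If the maxima differ, report ratios relative to wild-type mock.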